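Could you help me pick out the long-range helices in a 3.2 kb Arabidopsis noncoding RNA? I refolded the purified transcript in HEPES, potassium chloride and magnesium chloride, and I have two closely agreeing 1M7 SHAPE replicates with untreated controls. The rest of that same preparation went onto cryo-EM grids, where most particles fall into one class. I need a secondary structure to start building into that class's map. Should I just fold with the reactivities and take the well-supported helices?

Yes, use the SHAPE-directed fold. Reactivity restraints can mislead when the aim is to find functional pairings that form transiently or need proteins, since those may be missing from refolded RNA. Your map shows the main conformation of the very preparation you probed, and that is the state the reactivities describe.

1. Subtract the untreated background, normalize the reactivities and combine the replicates. Mark poorly measured positions as missing, because a zero would be treated as evidence for pairing.
2. Fold the full sequence with the pairing term m × ln(reactivity + 1) + b. Standard values are m = 2.6 and b = −0.8 kcal/mol. Leave the pairing distance unlimited so that distant helices can appear, and force only structures you have verified independently.
3. Calculate pairing probabilities with the same restraints, or estimate them by sampling suboptimal structures. Use them to separate well-defined regions from uncertain ones.
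4. Start with the long-range helices that have high probability and low reactivity on both strands. Some reactivity at helix ends is ordinary. A strand that is reactive throughout is good reason to doubt that its helix is present in most of your particles.
5. Place the confident helices in the density, checking their lengths and the junctions that connect them. Leave ambiguous regions unassigned at first.
6. Where the map and model disagree, inspect the local data quality and the alternative restrained structures. Standard folding excludes pseudoknots, so unexplained helical density near unreactive loops warrants a search with a program that allows them.

You do not need to set aside candidates from a fold without SHAPE. Helices that appear only when the data are ignored, and that conflict with those data, are poor choices for this map. Present the finished model as the predominant structure in your buffer.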